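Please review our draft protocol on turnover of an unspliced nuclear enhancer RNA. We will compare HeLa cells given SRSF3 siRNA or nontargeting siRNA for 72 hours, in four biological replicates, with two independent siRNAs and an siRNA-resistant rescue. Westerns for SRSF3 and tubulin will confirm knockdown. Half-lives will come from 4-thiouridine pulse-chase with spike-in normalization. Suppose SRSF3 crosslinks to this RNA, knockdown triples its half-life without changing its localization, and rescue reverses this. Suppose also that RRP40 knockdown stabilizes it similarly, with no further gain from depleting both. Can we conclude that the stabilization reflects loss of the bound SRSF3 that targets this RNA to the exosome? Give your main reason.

Your pulse-chase measures how quickly labelled RNA disappears from cells that have spent up to three days short of SRSF3. Decay would slow if this RNA had lost a bound targeting factor, but also if those cells had become worse at degrading nuclear RNA in general.

Several other explanations are well covered. Two siRNAs and the rescue make off-target effects unlikely. A spike-in-normalized chase separates decay from synthesis, and unchanged localization argues against escape from the nucleus. Because the RNA is unspliced, a change in its own splicing is not a serious concern either.

However, the exosome and its adaptors, including MTR4 and the other NEXT and PAXT components, are made from spliced, exported mRNAs. SRSF3 regulates splicing and export widely, and 72 hours is long enough for one of these proteins to run down. Misprocessed transcripts could also accumulate and compete for the exosome. Westerns for SRSF3 and tubulin would reveal neither problem.

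Either route would reproduce your results. The half-life would rise, rescue would reverse it by restoring decay capacity, and RRP40 depletion would add nothing because the pathway was already impaired. The double knockdown therefore supports a shared pathway without showing where SRSF3 acts. Crosslinking shows contact, but SRSF3 contacts thousands of RNAs, so this binding could be incidental.

The explanations diverge when binding is removed from this RNA alone. If you mutate its SRSF3 sites and confirm loss of crosslinking, direct targeting predicts stabilization in otherwise normal cells, with little further effect of knockdown. An indirect mechanism predicts that the mutant remains unstable and still responds to knockdown.

So no, you cannot yet draw that conclusion, mainly because SRSF3 depletion may impair the exosome pathway itself. The data would support SRSF3-dependent, exosome-mediated turnover, and I would add the binding-site mutant before attributing it to the bound protein.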